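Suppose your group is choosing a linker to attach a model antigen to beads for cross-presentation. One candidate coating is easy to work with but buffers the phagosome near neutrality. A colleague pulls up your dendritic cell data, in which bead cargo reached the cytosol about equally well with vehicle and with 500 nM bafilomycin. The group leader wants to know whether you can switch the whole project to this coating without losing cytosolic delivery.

That decision assumes that cargo escapes from a neutral phagosome, and you may never have made one. Bafilomycin can leave a small pH drop, which could be all that escape needs. Your new coating might remove it. Findings differ between laboratories, and the direct evidence is slim, so test your cells before switching.

First, put pHrodo on matching beads and follow the internalised ones over the entire chase. Divide the rise from baseline under drug by the rise under vehicle. A fraction clearly above zero means that some acidification remains. To obtain pH itself, calibrate with ionophores in known buffers.

Second, measure escape with vehicle, bafilomycin and ammonium chloride side by side. Use just enough base to flatten the probe signal, leave it in, and check that your reporter tolerates it. Titrate the cargo so that you know how large a loss you would notice.

If delivery survives both treatments at verified neutrality, pH gives you no detectable reason to reject the coating. If the base stops delivery, postpone the switch and test the coating directly, because ammonium chloride also swells compartments and disturbs trafficking.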